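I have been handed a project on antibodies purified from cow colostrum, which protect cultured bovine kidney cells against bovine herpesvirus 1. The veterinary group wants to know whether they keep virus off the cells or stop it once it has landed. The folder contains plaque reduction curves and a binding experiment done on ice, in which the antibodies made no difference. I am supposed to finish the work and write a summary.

Counts on ice probably come mostly from virions caught on heparan sulfate, so I cannot assume they reflect firm attachment in warm cells. I do not know whether this virus shows that gap, so I will test it.

I will give cells antibody-treated or control virus at 37°C for 20 minutes, continue for 100 minutes in virus-free medium with matching treatment, and fix. I will count every cell-associated particle, then use separate capsid and envelope labels to score penetration. My summary will say "post-attachment" only if warm totals hold up too.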